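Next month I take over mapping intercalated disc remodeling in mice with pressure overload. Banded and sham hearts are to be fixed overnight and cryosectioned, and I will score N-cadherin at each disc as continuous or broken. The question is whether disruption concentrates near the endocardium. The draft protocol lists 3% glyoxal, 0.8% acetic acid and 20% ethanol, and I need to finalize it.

A rushed map could label intact discs as broken simply because their staining sinks into the noise. That much acetic acid, left on mouse heart overnight, makes N-cadherin signal-to-noise several times lower with at least one antibody. Some other markers are far less affected, and ethanol takes only about 10–30%, so the acid is my priority.

I'm striking both additives from the draft. For banded and sham animals alike, I'll dilute 7.5 mL of 40% glyoxal in 92.5 mL of PBS, perfuse, and keep the hearts in it overnight at 4 °C.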